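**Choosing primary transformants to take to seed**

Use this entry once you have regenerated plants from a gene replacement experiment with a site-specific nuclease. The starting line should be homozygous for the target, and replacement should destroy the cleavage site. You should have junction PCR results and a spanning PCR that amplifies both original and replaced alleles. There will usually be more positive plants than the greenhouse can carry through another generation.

Give priority to plants whose spanning amplicon completely resists digestion and that show a junction of any size.

1. **Compare the primers with all transferred DNA.** A copy of the target's promoter in any cassette can let the donor recombine into a junction and integrate randomly. Template-switching controls will miss this because the junction exists before PCR.

2. **Digest beside a starting-line control.** The control must cut completely, or a failed reaction could pass for resistance. Score cut signal divided by total signal as about 0, 50, 75 or 100%.

3. **Keep plants with oversized junctions.** Some contain donor inserted into donor, but others are targeted by homologous recombination on one side and end joining on the other.

4. **Advance resistant, junction-positive plants first.** This choice matters most. Losing both sites probably indicates the strong, early activity that makes replacement heritable. Half-cut plants with correct junctions look ideal but often reflect misplaced donor or changes outside the germline. Use them to fill spare places, ahead of mostly or fully cut plants.

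5. **Self and genotype about twelve offspring per plant.** The probability of recovering a replacement homozygote from a nonchimeric heterozygote is 1 − 0.75^n, or 97% with twelve. Increase the number for possible chimeras.

6. **Seek offspring with the junction and without the original allele.** Use an allele-specific PCR, then confirm a solely donor-derived spanning product by size or sequence, because end joining alone also causes resistance. A junction inherited independently of the target lies elsewhere.

7. **Verify both ends by DNA blot and long-range PCR.** An event can be correct on only one side.

This ranking rests on very few events, so log your own outcomes by class. Do not use it without an induced break. If your donor cannot recreate the junction, half-cut plants may be the better candidates.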